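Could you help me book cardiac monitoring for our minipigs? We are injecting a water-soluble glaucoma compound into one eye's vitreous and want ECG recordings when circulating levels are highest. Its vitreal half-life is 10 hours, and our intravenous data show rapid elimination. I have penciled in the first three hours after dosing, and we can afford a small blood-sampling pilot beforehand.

Run the pilot before booking, because a slow stage between vitreous and blood could push the peak toward 10–30 hours. Evidence is mixed, and some drugs peak early, so check both possibilities.

Fix your measured vitreal rate, k1, and systemic rates. Simulate direct transfer, then insert a transit compartment emptying at k2, trying one-third to three times k1. Draw blood densely from the first hour through 30 hours, continuing to 60. Fit k2 to those concentrations, compare both models' shapes, and center the ECGs on the supported peak.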